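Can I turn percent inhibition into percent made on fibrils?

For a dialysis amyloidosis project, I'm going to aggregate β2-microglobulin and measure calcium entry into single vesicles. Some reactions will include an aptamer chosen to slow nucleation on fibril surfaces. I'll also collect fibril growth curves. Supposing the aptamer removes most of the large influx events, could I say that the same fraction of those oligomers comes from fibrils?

Best answer: That quick conversion would count any oligomer the aptamer inactivates as one it prevented. The error is real for recombinant Aβ42, where the secondary-nucleation inhibitor Bri2 BRICHOS R221E suppresses vesicle permeabilisation by the strongest oligomers after they have assembled. Whether your aptamer shares that ability is something to measure first.

Let an aptamer-free reaction get halfway, then divide it between two tubes. Add your usual aptamer dose to one and buffer to the other. Wait only briefly, so aggregation barely advances, and score large and small events separately. Run aptamer alone as well.

Similar counts make reduced formation more plausible. Back that up by seeing whether sonicated fibril seeds favour the large events relative to an unseeded reaction.

Lower counts mean you should abandon the conversion. You then need seeding, an unrelated inhibitor of the same step, and joint fits of event counts and fibril growth across concentrations, with primary nucleation allowed. Until all three agree on a source, label your percentage as activity lost.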